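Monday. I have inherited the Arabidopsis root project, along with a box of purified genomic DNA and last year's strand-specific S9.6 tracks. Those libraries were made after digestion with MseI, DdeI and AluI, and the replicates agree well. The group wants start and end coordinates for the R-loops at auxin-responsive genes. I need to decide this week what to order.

What catches my eye is the restriction cocktail. Most edges in those tracks will be enzyme sites, so reanalysis won't give me junctions. I need new libraries, cut by structure.

My instinct says S1, since it cuts opposite nicks. But I also need the hybrid to survive, and S1 gives displaced boundaries and poorer strand-specific maps. Perhaps it attacks hybrids, though that's unproven. I can't count on a quick digest to fix it. I'll order TaKaRa mung bean nuclease, which takes off the displaced strand and cuts junctions while keeping hybrids recoverable.

I'll use 5 U in 100 µl, overnight at 37 °C. Then come phenol-chloroform, shearing to roughly 250 bp, S9.6 and a single-stranded library. Since shearing makes random ends, I'll call only stacked read starts.

Alongside, I want an RNase H control, which should be blank, and a fresh restriction library. My peaks should match its loci and strands but usually be narrower. I'll report the coordinates as averages over root cells.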